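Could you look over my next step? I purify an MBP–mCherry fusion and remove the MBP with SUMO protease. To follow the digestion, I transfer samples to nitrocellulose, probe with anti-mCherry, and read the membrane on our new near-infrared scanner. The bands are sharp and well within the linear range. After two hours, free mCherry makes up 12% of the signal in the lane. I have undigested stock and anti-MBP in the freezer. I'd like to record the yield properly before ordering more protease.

Hold the order, because you may already have cut half the protein or more. Your 12% is a yield only if free mCherry and the fusion give equal signal per molecule. An anti-mCherry blot can under-detect the free protein enough to make cleavage look five to nearly ten times too low. A linear scanner does not protect you, since it reads only what reached the membrane and stayed there.

1. Prepare a fully digested standard with excess protease, and confirm that the precursor is gone. Run it beside undigested stock and your two-hour sample on one membrane, loading the same amount of starting fusion in each lane.

2. Divide the free mCherry signal of the standard by the fusion signal of the undigested stock. This is the relative response, k.

3. Using your sample's product signal P and fusion signal U, calculate f = P/(P + kU). This correction matters most. If k were 0.15, your 12% would become about 48%.

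4. Probe the same samples with anti-MBP and calculate that fraction separately. Disagreement between the raw fractions exposes bias. Agreement means less when fragments are close in size, because both could be lost alike.

5. Run an equally loaded mock digest and calculate 1 − U(digest)/U(mock). This is imprecise at low cleavage and includes nonspecific degradation, but a large precursor loss with little product gain points to under-detection.

6. Confirm the answer without a transfer. With purified material, you can resolve fusion from free mCherry by size-exclusion chromatography and compare their peak areas at mCherry's visible absorbance maximum.

The evidence for this bias is narrow, and poor transfer is only a suspected cause, so measure k on your own setup. If it is near 1, the simple ratio will do. Until then, record "12% of mCherry signal; actual cleavage may be much higher."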